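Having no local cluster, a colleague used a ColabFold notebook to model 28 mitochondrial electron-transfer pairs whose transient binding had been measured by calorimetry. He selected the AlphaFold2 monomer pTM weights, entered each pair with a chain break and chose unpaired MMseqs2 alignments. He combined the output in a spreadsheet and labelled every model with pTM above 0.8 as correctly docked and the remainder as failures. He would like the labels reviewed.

Such models arise when a network trained on single chains receives two sequences separated by a jump in residue numbering. It usually folds both well, and when it cannot find their interface it often leaves them barely touching. Running it in a notebook does not change this. The sparse contact probably explains why interface energy exposes wrong poses better than the network's own confidence does.

His pTM filter is informative, but it risks rejecting usable, moderately accurate models. Switching to interface pLDDT would gain little, as that score comes close to energy only for highly accurate poses. Whole-model pLDDT would be much worse. I recommend relabelling the entire spreadsheet as follows.

1. Pass every model, including the supposed failures, through Rosetta FastRelax so that clashes cannot swamp the score. Tether backbone and side chains to their starting coordinates and disable constraint ramping. Enable input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips.
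2. Obtain cross-interface binding energy from InterfaceAnalyzer under REF15 and put the most negative first. This is the change that matters most. IRAD or ZRANK2 would serve about equally well.
3. Label models at roughly −16 Rosetta units or below, or −128 or below with IRAD, as probably correct.
4. Retain pTM above 0.8 as corroboration, along with mean pLDDT above about 84 for residues within 4 Å of the partner, scored as zero without contacts. Prefer models supported by both energy and confidence, but keep good-energy models whose confidence is merely moderate.
5. Test the scores on solved redox complexes, since not every lab finds this advantage and cutoffs shift with interface size and relaxation. Maximise sensitivity plus specificity, bootstrap by complex, and confirm that energy outperforms interface area once contactless models are removed.

The new labels will describe plausible poses across the pool, without settling which model is best for a given pair. The evidence for binding remains his calorimetry.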